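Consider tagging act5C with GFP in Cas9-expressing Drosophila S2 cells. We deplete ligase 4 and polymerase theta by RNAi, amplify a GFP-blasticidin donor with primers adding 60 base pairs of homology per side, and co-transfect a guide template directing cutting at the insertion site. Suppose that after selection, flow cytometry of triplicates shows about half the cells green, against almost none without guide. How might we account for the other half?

What does a cell need to survive here, and what does it need to glow? Assuming the usual cassette, in which resistance has its own promoter, survival needs only a retained, expressed marker. Fluorescence also needs intact GFP joined in frame to an expressed gene, so I wouldn't expect the two populations to coincide.

I first wonder whether 60 bp arms are too short. To explain the dark half, they would have to make targeting so poor that background integration rivalled it. But arms of this length support repair at a Cas9 break in S2 cells, and half green against almost none without guide shows that they work here. Failed recombination mostly produces cells that die in blasticidin. Longer arms might shift the proportions, but I see no sign that length is the main limit.

Could tagged cells simply be too dim? Act5C is so strongly expressed that even one tagged copy should be visible, so I doubt that hides many.

That leaves resistance without a working fusion. RNAi reduces ligase 4 and polymerase theta without eliminating them, and selection enriches even rare end-joining events. The donor can land elsewhere, or enter the act5C break backwards or out of frame. Even homologous repair can copy in a single-base deletion from a long synthetic primer. A cut at the insertion site should mean that tagging splits the guide target, making recutting an unlikely contributor.

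I'd read this as successful tagging, with the other half most likely being resistant cells carrying off-target or imperfect insertions, plus perhaps some with lingering donor or incomplete killing. Flow alone can't apportion these. I'd sort the dark cells, amplify both junctions and sequence the products: absent junctions with retained marker suggest insertion elsewhere or in reverse, while frameshifts identify faulty on-target events. For a usable line, I'd sort or clone the green cells.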